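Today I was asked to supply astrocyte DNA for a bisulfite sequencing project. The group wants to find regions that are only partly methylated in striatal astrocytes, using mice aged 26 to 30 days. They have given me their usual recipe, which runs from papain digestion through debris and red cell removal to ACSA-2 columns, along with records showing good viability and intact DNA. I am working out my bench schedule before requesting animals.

What catches my eye is that month-old forebrain goes onto ACSA-2 columns with nothing to remove intact oligodendroglia. They could form a third of the eluate, leaving only about 60% astrocytes. A site methylated in one lineage and unmethylated in the other would then look partly methylated, which is exactly the signal we are seeking. Extra ACSA-2 passes are unlikely to help, as some of these cells probably display the antigen, ATP1B2. I need to pull them out by O4 beforehand.

Subject to the datasheets, this is my schedule for up to ten million cells. My buffer is cold PBS containing 0.5% BSA, incubations are at 2–8°C, and spins last 10 minutes at 300 × g.

1. I will start with striata pooled from five mice, dissociate them, clear debris and red cells, and apply Fc block for 10 minutes.
2. Anti-O4 beads go in at the manufacturer's dose for 15 minutes, followed by a wash, a spin and resuspension in 500 µL.
3. The sample goes over a rinsed MS column in the magnet, followed by three 500 µL washes. I keep all the liquid that emerges.
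4. Only now do I pellet those cells and add 10 µL ACSA-2 beads in a final 100 µL. After 15 minutes, I wash, spin and take them up in 500 µL.
5. I capture them on a new column, wash three times, and elute away from the magnet in 1 mL, then repeat with one more column.
6. I hold back a staining aliquot and pellet the rest for DNA extraction.

I hope for around 85% astrocytes, with O4-positive cells in the mid-single digits, though the evidence is sparse. My first suspension will be halved to compare both recipes for yield and for ACSA-2, O4 and viability staining. O4 positivity much beyond 5–10% of live singlets means titrating the beads or depleting again. I will also warn the group that residual oligodendroglia and microglia could still explain small methylation signals.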